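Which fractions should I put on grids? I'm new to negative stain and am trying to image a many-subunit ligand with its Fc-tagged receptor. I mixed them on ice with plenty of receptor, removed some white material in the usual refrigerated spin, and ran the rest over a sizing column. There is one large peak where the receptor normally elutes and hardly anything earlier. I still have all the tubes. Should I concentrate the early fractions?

Go back to the white material, because that is probably your complex. Add your binding buffer and let it reach room temperature. Such a pellet can look hopelessly crosslinked and still dissolve: atacicept-coated BAFF 60-mers fall out almost completely on ice and come back intact when warmed. Your pair needs its own check, so try a little first. If it clears, repeat the run with the dissolved pellet, keeping the column, buffer and collected tubes at room temperature. Image the early peak beside ligand alone. Concentrating your present fractions won't recover what you never loaded.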